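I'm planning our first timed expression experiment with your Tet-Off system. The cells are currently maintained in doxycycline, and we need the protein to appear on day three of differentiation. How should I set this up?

Plan to remove doxycycline several days before you need the protein, with day zero of differentiation as a first guess. Dox lingers in cells and matrix, and traces keep Tet-Off repressed, so expression can lag by two to five days or more. Pilot the timing under your differentiation conditions.

1. Lower the maintenance dose for a week or so beforehand. Try 1, 10 and 100 ng/mL and keep the lowest that fully represses, refreshing every two days.
2. To withdraw, wash three times with PBS, dissociate, wash the pellet and replate on fresh plastic or coating. Wash again once attached and the next day. If you can't replate, use repeated medium changes and expect a longer lag.
3. Use certified tetracycline-free serum, if your medium contains serum.
4. Withdraw on days minus four, minus two, zero and one, and measure protein daily from day zero to five. Choose the schedule that is off on day two and on by day three.
5. Include cells kept in dox to check leakiness, and cells long off dox as a positive control. If the latter lose expression during differentiation, suspect silencing.

Immunostain as well as blotting, since cells often switch on unevenly. If you need onset within a few hours, Tet-On or a Shield-1 stabilised protein is better, because adding a drug is faster than clearing one.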